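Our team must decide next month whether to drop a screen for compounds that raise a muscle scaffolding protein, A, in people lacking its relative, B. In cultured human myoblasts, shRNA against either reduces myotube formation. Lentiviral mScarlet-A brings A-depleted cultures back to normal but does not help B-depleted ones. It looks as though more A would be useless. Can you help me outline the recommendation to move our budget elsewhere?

Hold the recommendation for one experiment. Your compounds would raise native A, and you have tested only a fusion. mScarlet could spare enough activity for self-rescue while preventing A from covering for B, so you risk canceling a workable program.

1. Prepare shRNA-resistant, untagged A and B, with mScarlet expressed separately from each vector.
2. Test both against each shRNA, alongside marker-only vector and your present construct.
3. Measure protein levels by immunoblot, so that you can recognize a dose effect.
4. Score myotube formation relative to both unrescued and control cultures.

If untagged A rescues B depletion, keep the screen under consideration and ask whether a compound could reach that level. Check other disease-relevant readouts individually. If adequately expressed A rescues only its own depletion while B corrects B depletion, you have grounds to redirect the money.

The two forms may agree, as evidence for such reversals is sparse. Until you have compared them, tell the team that tagged A failed and that compensation by native A remains an open question.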